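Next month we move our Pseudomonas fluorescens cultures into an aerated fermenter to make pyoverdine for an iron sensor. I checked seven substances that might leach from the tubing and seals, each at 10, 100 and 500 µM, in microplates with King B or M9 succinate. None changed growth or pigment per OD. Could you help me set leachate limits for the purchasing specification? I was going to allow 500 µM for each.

Readings like yours reflect both what a substance does and what the vessel lets the cells make. Pyoverdine production depends partly on oxygenation, and shaken wells can be short of oxygen. When that already restrains the controls, an inhibitor can look harmless in both media, yet remove anywhere from a quarter to most of the production in a flask. Your fermenter will be aerated, so check in flasks before setting limits.

1. Decide what loss of yield would matter.
2. Put 5 mL of M9 succinate in 50 mL Erlenmeyers and shake at about 180 rpm. Keep to this one-tenth fill, because fuller flasks aerate less well.
3. Test all seven substances at 500 µM, confirming that growth stays normal.
4. Run plates alongside with identical inoculum, medium, solvent and temperature. Give each format its own solvent controls and at least three biological replicates.
5. Use growth curves to sample at comparable phases.
6. Read supernatant A405, subtract blanks, and divide by culture density. Include compound-only blanks, because poorly soluble leachates scatter light.
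7. Within each format, calculate R = normalized treated signal / normalized control signal, with a confidence interval. The percentage lost is 100 × (1 − R).
8. Compare R between formats, then compare the controls. Lower control production in plates suggests that the wells were limiting.

Where both intervals exclude an unacceptable loss, 500 µM is a reasonable provisional limit. Where the formats disagree, record both, run a dose response in the responsive format, and set the limit from that curve. Add replicates if an interval is too wide to decide, and confirm the limits in the fermenter.

The evidence for this vessel effect comes from one P. aeruginosa strain, and mixing, dispersal or sorption to plastic could contribute. Before blaming oxygen, vary the fill volume in identical flasks and, ideally, measure dissolved oxygen.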